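Plating is meant to count yeast cells. But I read that Candida lacking a wall-cutting enzyme stays joined in rich broth, so a whole cluster yields one colony. In a cytometer, it passes for one unusually bright cell.

At overexcitable fly synapses, spontaneous blips are taken for single packets of transmitter, though they probably often contain several. Dividing a full response by that oversized unit gives too few packets. Both methods trust that whatever arrives together is one thing.

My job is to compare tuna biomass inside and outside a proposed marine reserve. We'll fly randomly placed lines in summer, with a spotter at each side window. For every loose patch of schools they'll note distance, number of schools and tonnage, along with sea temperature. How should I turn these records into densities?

A sighting is my colony or blip, and schools are the cells or packets. My bundling, though, may vary with distance: two spotters could each log part of a patch beneath us, while a remote patch gets one entry. A detection function would read that as missed fish and overstate density, even with a size covariate.

I can't separate tuna physically, but I can add up what each sighting holds. For each area, I'll first plot summed schools and biomass in equal distance bands. Where both hold steady out to a distance w, I'll use a strip index, biomass within it divided by 2wL, with L the distance flown. If they decline, I'll narrow the strip.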